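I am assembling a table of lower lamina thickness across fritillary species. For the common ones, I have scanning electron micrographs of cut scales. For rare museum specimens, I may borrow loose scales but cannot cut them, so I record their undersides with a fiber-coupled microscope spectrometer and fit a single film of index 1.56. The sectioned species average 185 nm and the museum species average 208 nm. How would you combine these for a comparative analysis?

Put both sets on the same footing first, because your entire 23 nm difference could come from the measurement methods. Lamina spectra typically sit 40–80 nm redder than sections predict, so optical fits come out 20–25 nm thicker. This remains unexplained. Slight tilt accounts for about a nanometer, and removing coating thickness only increases the discrepancy.

1. Choose expendable scales from your common species, spanning thin to thick laminae. Keep cover and ground scales separate.
2. Record and fit their spectra exactly as you did for the loans, including your illumination cone in the model.
3. Section them and measure edge-on, taking at least twelve readings across three scales per sample.
4. Average the fitted minus sectioned thicknesses, reserving some specimens to test that value. Laboratories do not all find the same offset, so this check is essential.
5. If it holds, subtract it from each museum estimate, carry its uncertainty forward, and label those entries as calibrated.

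Provisionally, your museum mean corresponds to a sectioned thickness of 183–188 nm.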